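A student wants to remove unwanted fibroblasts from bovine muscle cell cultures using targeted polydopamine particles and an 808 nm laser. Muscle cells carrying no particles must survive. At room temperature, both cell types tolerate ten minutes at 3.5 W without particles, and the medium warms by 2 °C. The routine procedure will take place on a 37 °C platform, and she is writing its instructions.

**1. What should she expect at 3.5 W on the platform?**

She should expect to lose muscle cells too. The warmer start can reduce their power limit approximately three- to fivefold. A dose calculation based on 39 °C misleadingly predicts safety, perhaps because illuminated cells exceed the measured medium temperature.

**2. Which powers should she examine?**

She should start at a tenth of the original, testing 0, 0.35, 0.7, 1.05, 1.4 and 1.75 W. A series beginning at a third might miss every safe value. Each cell type is tested without particles at 37 °C, with the intended vessel, volume and timing. The expected reduction is unverified in bovine cells, so these measurements decide.

**3. How does she accept a setting?**

At 24 hours, she divides background-corrected metabolic signal by that of unexposed cultures warmed alongside, and checks cell numbers and death staining. She chooses a power below either type's first decline, preserving 90% viability on three occasions. After loading a nontoxic particle dose and washing, only irradiated, loaded fibroblasts should be lost.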